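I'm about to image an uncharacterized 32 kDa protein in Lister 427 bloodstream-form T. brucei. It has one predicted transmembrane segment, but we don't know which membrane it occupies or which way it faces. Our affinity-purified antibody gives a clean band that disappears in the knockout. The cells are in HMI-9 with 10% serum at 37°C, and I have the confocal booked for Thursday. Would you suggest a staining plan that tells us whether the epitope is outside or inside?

The standard plan is to fix at growth temperature and compare slides with and without detergent, but that can miss an external protein entirely. At 37°C, formaldehyde seems to stitch the variant surface glycoprotein (VSG) coat shut above shorter proteins. Triton extracts lipids without undoing the stitching, so both slides may be blank.

Make your main sample from cells that are already ice-cold when they meet the fixative. Don't compromise on room temperature, which may also weaken the signal.

Before fetching the flask, bring the centrifuge down to 4°C and bury two tubes in ice. One holds 6% paraformaldehyde. The other holds pH 7.5 PBS supplemented with 10 mM glucose and 40 mM sucrose. Leaving out glucose risks VSG loss.

Add five volumes of this buffer to the culture without delay, spin, and rinse once more in the cold to get rid of serum. Ease the pellet back into cold buffer, then double the volume with fixative for a final 3%. Allow 10 minutes at 0°C. Rinse twice, still cold, and transfer to poly-lysine coverslips. On the bench, block for 60 minutes in 5% BSA plus 0.1 M methylamine before adding antibodies.

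Fix a second portion at 37°C. Split both portions, treat half of each with 0.1% Triton, and image all four identically.

| Where signal appears | Likely epitope position | Matching control |
|---|---|---|
| In all four samples | Exposed on the surface | VSG |
| Only with Triton, at either temperature | Internal | Tubulin |
| Only after cold fixation, even without Triton | External, beneath the coat | ISG-70 |

Of those controls, only ISG-70 reveals the masking. Treat the assignments as provisional, because the effect has been described for very few proteins and its mechanism is unproven. Stain your knockout alongside, use a fluorescent fusion to check for movement during chilling, and back up any surface claim with a label that cannot enter cells.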